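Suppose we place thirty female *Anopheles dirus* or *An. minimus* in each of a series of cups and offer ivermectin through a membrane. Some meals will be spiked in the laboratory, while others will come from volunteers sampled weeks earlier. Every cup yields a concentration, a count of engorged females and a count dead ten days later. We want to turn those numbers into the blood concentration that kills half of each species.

A female can die from background causes, with probability b. If she would otherwise survive, the drug kills her with a probability we model as C^h / (LC50^h + C^h), for concentration C and slope h. Adding the two routes gives:

Mortality = b + (1 − b) × C^h / (LC50^h + C^h).

Each term places a demand on the experiment.

**The LC50 depends on the meal.** At C = 0 the drug term vanishes, so controls say nothing about potency. Plasma can thus match whole blood in control survival while, at equal C, killing fewer *An. dirus* and more *An. minimus*. A common multiplier cannot undo errors of opposite sign. It follows that we should feed fresh whole blood.

Stored blood must be rebuilt, because both species feed poorly on it after freezing. Freeze plasma at sampling, then add fresh, compatible red cells to hematocrit H, about 0.45. These cells bring volume but no drug, so C = plasma concentration × (1 − H). That arithmetic does not prove equal lethality, which needs checking against fresh blood at matched, partly lethal concentrations in both species.

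**Lowering b can move the LC50.** Vitamins continued until fasting make *An. dirus* appear considerably less susceptible. Brief exposure apparently lowers b with a much smaller shift. Hence we provide 5% multivitamin syrup plus 5% sucrose for 48 hours from emergence, then 10% sucrose, on fresh cotton daily. Females get only water for 16–20 hours before feeding at 5–7 days, and engorged ones return to 10% sucrose for all ten days.

**C must be what we intended.** Drug lost in saline and plastic masquerades as tolerance. We therefore dilute DMSO stock in human AB-positive plasma in amber glass, then mix it 1:99 with blood.

Finally, we pilot doses spanning each species' response and fit separate curves. The diet's benefit is tentative and may vary by colony or syrup, so we initially compare b and LC50 with those of cohort mates given only sucrose.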